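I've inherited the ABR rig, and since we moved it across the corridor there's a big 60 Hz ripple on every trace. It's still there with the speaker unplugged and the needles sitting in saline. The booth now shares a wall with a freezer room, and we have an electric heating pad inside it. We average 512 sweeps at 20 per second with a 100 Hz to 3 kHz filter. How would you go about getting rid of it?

Change the stimulus rate to 21.1 per second first. At exactly 20 per second, each sweep starts three mains cycles after the last, so the hum lines up and survives averaging just as the response does. An unrelated rate lets it largely cancel. The move probably increased the pickup, and your 100 Hz filter only partly attenuates 60 Hz while passing its harmonics.

Then find the source, watching the unaveraged signal with the needles in saline and changing one thing at a time. The heating pad is my first suspect. Unplug it at the wall, since it can couple hum in even when switched off. If the ripple drops, replace it with a circulating water pad with the pump outside, or a DC pad. A sodium acetate heat pack will do meanwhile, provided you monitor body temperature.

Next is grounding, which is easily disturbed in a move. Run the rig and computer from one outlet, and connect the booth and any shielding to a single ground point. Check for a bonding wire that was never reattached, and have facilities test the outlet. Never disconnect a safety ground.

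The freezers come third. Suspect them if the hum follows compressor cycling or changes as you move the dish and preamplifier away from that wall. Ask for a separate circuit and put a meter or two between the animal and the wall, because ordinary mesh does little against magnetic fields.

Whatever the source, keep the leads short, braided and away from power cables. Try fresh needles too, aiming for impedances below about 3 kilohms and within 1 kilohm of each other in the animal. If hum persists with the inputs shorted to ground at the preamplifier, look at its cable, power supply or charger.

As a fallback, raise the high-pass to 300 Hz. This changes wave shapes and amplitudes, so keep it fixed throughout a study.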